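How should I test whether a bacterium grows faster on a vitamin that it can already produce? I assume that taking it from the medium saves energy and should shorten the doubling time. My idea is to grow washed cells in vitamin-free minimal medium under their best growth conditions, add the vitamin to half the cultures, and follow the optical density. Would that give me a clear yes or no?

Run that comparison below, at and above the optimal temperature. Saving energy does not always speed growth, and a vitamin's benefit can disappear at the optimum while being substantial elsewhere. For biotin in Staphylococcus aureus, choose 30°C over 37°C if you get only one run. At each temperature, fit ln(blank-corrected OD) against time during exponential growth, then compare doubling times, calculated as ln2/slope. Reports from different labs conflict, and other species or vitamins may behave differently, so check your own system. A negative result at one temperature does not settle the question.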